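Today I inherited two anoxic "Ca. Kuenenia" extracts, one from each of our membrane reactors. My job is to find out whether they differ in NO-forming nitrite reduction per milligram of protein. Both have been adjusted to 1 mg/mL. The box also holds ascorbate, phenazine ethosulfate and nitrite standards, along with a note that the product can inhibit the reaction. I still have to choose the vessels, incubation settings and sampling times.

If NO inhibits, my first instinct is to give it room and shake it out. The room is worthwhile, since more headspace raises activity. Shaking, however, has been reported to lower activity in this system, so I could underestimate both extracts.

Do I even need mixing? Dilute extract turns over around 1 µM per minute, and NO should leave a millimeter of liquid in minutes. I'll let the vials stand. The evidence is narrow, and neither interface damage nor oxygen uptake has been tested as the explanation. If I want to shake later, I first need to see it win against standing replicates, with enzyme-free blanks for both conditions.

I'll work through it in this order.

1. I'll make up anoxic 200 mM phosphate at pH 6.2, with 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Going more acidic or above 2 mM ascorbate invites chemical nitrite loss.
2. Each 0.3 mL reaction gets 6 µL of extract, making 20 µg/mL. I'll also leave out extract, ascorbate and mediator in turn, expecting nearly flat traces.
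3. I'll start with 0.5 mM nitrite, seal the reactions in 20 mL vials and park them in a dark, still incubator at 30 °C.
4. I'll take replicate readings at zero and every hour for four hours. At roughly 50 µM per hour, a half-hour run would remove only about 5%. If depletion is faint or curved, I'll adjust loading or time.
5. Blank-corrected consumption in µM/s divided by 0.020 mg/mL gives nkat/mg. I'll compare the extracts against their replicate scatter, keeping 0.7 nkat/mg in mind as a rough benchmark.
6. I'll confirm products with ¹⁵N-nitrite, helium and GC-MS. Since NO can be reduced onward, I need NO + 2 × N₂O + 2 × N₂ to match the moles of nitrite lost, with dissolved gas included by Henry's law and virtually no ammonium formed.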